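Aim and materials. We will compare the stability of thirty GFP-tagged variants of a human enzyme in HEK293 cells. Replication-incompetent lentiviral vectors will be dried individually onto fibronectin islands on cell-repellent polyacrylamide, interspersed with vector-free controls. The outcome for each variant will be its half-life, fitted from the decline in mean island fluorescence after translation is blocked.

Half-lives will be fitted from arrays seeded without any rinsing. Cells will go directly onto the dried print, rest for 30 minutes at room temperature, and enter the incubator in their seeding medium. Vector left alone remains mostly where printed, whereas customary washes before seeding or after attachment can spread variants between islands and blend their decay curves. Because this effect has only been described qualitatively, we will report fluorescent cells over total cells on control islands, adopting a rinse only if it lowers that fraction within a print run.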